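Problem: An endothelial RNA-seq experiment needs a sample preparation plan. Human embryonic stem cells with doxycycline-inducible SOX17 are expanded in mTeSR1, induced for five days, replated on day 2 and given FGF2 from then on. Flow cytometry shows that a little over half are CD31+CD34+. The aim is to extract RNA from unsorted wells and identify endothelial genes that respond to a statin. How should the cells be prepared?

The mTeSR1 expansion deserves attention first, because it may limit purity, and unconverted cells will contribute RNA to every library. Move the stem cells into albumin-free E8 for several passages, starting with three, and then induce as before. This can lift the CD31+CD34+ fraction to around nine in ten, whereas extra FGF2 is unlikely to close the gap. The evidence covers only one embryonic line, so before collecting RNA, convert E8 and mTeSR1 cultures together, stain them on the same day and sequence from the purer condition.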